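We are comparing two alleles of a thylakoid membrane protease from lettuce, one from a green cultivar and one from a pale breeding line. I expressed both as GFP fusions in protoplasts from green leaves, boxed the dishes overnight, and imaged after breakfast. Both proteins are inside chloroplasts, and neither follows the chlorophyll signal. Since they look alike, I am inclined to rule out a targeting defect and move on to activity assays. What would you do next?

Even your normal allele misses the thylakoids, and it spent the night in a box. Darkness can halt thylakoid delivery while import continues, making a functional protein and a delivery mutant look identical. You cannot exclude a targeting defect yet.

Repeat the comparison with light after transfection. Put the lettuce on a reversed schedule of 12 hours light and 12 hours dark, so the cells incubate during their accustomed day. For each allele, prepare two dishes of washed cells in W5. Leave one under the plants' usual lamps and box the other, both at 22 °C for 12 hours. Co-express an inner envelope marker and run a soluble stromal marker under both conditions. Correlate GFP with chlorophyll and the envelope marker in around 16 cells per dish.

The boxed dishes tell you whether each protein gets past the envelope. If light brings the normal protein to a chlorophyll correlation of roughly 0.7 while the variant and stromal marker stay near zero, suspect defective delivery. If both alleles move, proceed to activity assays. The light effect is known from limited Arabidopsis work, so your normal allele is the check that it holds in lettuce.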